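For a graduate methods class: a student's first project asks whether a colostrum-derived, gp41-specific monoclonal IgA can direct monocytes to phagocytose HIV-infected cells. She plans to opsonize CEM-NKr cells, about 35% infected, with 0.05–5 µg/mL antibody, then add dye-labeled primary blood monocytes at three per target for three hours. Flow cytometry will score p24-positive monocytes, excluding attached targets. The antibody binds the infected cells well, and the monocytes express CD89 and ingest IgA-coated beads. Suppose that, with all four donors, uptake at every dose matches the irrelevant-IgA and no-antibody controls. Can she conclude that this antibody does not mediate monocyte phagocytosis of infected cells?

Several easy explanations for her negative result are already unlikely. The antibody binds the targets, the monocytes have CD89 and can ingest through it, and a hundredfold dose range makes a badly chosen concentration less likely. With 35% of cells infected and three monocytes per target, encounters should be plentiful, and four donors argue against one unresponsive individual.

But consider what the bead control establishes. Beads are typically small, rigid, densely coated and labeled with a dye that survives ingestion. An infected CEM cell is about as large as the monocyte or larger, displays comparatively sparse Env, and carries inhibitory signals such as CD47. Fresh monocytes that readily eat beads may engulf very few such cells in three hours, whichever antibody coats them, although some labs detect uptake of these targets while others do not. They may instead nibble membrane, transferring little p24.

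The readout differs too. Unlike a bead's fluorescence, p24 can be digested, and monocytes can acquire it from free virions and debris without antibody. Excluding attached targets removes one source of false positives, but does nothing to show that real engulfment would register above this background. Her irrelevant-IgA and no-antibody controls define the baseline, yet nothing shows that the signal can rise above it. An inactive antibody and an assay unable to detect cell uptake would therefore give the same result.

She needs a positive control on these same infected cells, using the same donors, timing and p24 gate. The best choice is an IgA known to drive uptake of cells, against Env or an abundant surface antigen. An IgG would validate engulfment and detection, though not the CD89 route. If the control works and her antibody remains at baseline, she can report no detectable activity under these conditions.

As it stands, she cannot draw the conclusion, because the risk of a false negative from the assay itself remains wide open.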